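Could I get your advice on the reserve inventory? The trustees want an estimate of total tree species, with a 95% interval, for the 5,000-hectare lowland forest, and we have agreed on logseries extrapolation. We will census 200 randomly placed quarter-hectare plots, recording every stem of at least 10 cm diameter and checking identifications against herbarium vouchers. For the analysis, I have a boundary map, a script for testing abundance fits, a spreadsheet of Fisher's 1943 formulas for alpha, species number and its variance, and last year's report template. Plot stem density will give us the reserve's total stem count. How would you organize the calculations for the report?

Your point estimate is straightforward, but I would be wary of taking the interval from the spreadsheet. Random placement should give a sound stem total, and modest error there matters little because it enters through a logarithm. Vouchers address misidentification, and your script can detect a poor fit among the species you observe.

For the interval to contain the true total 95% of the time, however, its variance must describe the error of your prediction. Fisher's formulas describe repeated samples of independently drawn individuals. Your stems come in plots, where species usually cluster, and you are predicting from 50 hectares to an area a hundred times larger. Even with alpha known exactly, the number of unseen species would vary around its expectation. For illustration, an alpha of 100 implies about 460 unseen species, with a model standard deviation near 21 from that source alone. I am fairly confident that the spreadsheet interval would be too narrow, although the amount depends on your forest.

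Resampling plots with replacement is an awkward remedy, since duplicated plots lose rare species and pull alpha down. Leaving out one plot at a time largely avoids this. Neither method removes bias from strong clustering or verifies the logseries among species too rare to encounter.

Fit alpha from the pooled species count S and stem count n, check the fit, and estimate reserve stems as N = 100n. Calculate unseen species as U = alpha × ln[(alpha + N)/(alpha + n)], giving a total of S + U. Repeat the whole calculation omitting each plot in turn, rescaling density accordingly, to obtain a jackknife variance. Add U as the approximate Poisson variance of the unseen count, and report the total plus or minus 1.96 times the square root of that sum. Present it to the trustees as an approximate 95% interval for species reaching 10 cm diameter, conditional on the logseries holding across the reserve.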